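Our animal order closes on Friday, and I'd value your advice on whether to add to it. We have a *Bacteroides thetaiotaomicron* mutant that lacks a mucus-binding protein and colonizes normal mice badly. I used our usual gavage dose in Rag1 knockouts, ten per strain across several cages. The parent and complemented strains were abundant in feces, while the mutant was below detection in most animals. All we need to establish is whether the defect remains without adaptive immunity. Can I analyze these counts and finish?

Yes, you can finish with the animals you have. Extra groups at lower doses become necessary when a mutant draws level with its parent in immunodeficient mice, since the inoculum may simply be large enough to cover its weakness. Yours was mostly undetectable in the knockouts while the parent thrived, so the dose plainly left the defect visible.

Plot every mouse and mark the detection limit. Compare the proportions with detectable colonization, allowing for shared cages. To describe the size of the defect, assign negative samples the detection limit, take log10 of all counts, and subtract the mutant mean from the parent mean. Label this gap as a lower bound, because the true mutant counts could be much smaller. Present the complemented group alongside to show that restoring the gene restores colonization.

You can then state that the protein promotes colonization in the absence of mature B and T cells. Avoid saying that adaptive immunity plays no part, which these counts cannot establish. Leave Friday's order as it is.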